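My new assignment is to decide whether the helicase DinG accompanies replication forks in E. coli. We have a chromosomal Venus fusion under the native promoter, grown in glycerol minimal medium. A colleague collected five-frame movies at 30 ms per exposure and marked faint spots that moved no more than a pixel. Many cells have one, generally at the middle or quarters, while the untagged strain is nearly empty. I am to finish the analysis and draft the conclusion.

Before drafting anything, I need to know what Venus does without DinG. The untagged strain cannot tell me. Free Venus can pass a persistence test in close to a third of cells, with spots just where forks belong. That isn't a universal finding, so I'll measure it here.

My priority is deleting the dinG coding sequence from the fusion, keeping its transcription and translation signals, and comparing growth and brightness. I'll tally stable spots apart from transient ones over independent cultures. Only a reproducible excess over this strain counts, and a few percentage points won't persuade me.

For replication dependence, I'll wash stationary-phase cells into salts, confirm they aren't growing, and see whether the excess disappears. I'll avoid temperature-sensitive mutants because heat itself can reduce foci.

For sensitivity, I'll image DnaX and HolD, at three or four copies, alongside single-copy HolA. If only the multicopy standards clear background and DinG doesn't, I'll write that binding was not detected at about three copies per fork. Fewer molecules, short visits or occasional forks would remain possible.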